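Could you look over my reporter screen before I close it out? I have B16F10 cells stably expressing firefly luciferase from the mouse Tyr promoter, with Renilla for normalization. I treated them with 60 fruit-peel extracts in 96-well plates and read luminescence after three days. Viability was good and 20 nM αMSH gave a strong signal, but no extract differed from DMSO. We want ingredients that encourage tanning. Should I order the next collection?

Rescreen these first with a trace of αMSH in the wells. Melanocytes in skin receive that hormone from keratinocytes, which your plates lack. An extract that strengthens the response has little to work on, whether you read light or RNA. Your bright control only shows that the reporter answers a full stimulus.

Start with an αMSH dilution series spanning 0.02 to 20 nM. Keep the highest concentration that moves neither the reporter nor the native transcripts, tyrosinase activity or melanin, perhaps around 0.2 nM. Take most care here, because a saturating dose could hide amplification.

Then plate DMSO, trace hormone alone, your positive control, and each extract with and without the trace, all at equal DMSO. If plates are short, run the combinations first. Divide each combination's firefly/Renilla ratio by that of trace hormone alone, and test the extract-by-hormone interaction on log ratios.

Verify dose-dependent hits by qPCR, L-DOPA oxidation and melanin, keeping the trace present. The evidence is too slim to predict how many you will recover. For now, log all 60 as untested for potentiation.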